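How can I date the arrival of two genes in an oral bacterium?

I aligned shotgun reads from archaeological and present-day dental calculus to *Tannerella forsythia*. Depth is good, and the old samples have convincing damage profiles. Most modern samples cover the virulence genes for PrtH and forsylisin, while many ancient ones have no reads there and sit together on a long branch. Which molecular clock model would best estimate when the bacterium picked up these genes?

**Best answer:** Hold off on the clock, because that branch may be *Candidatus* Tannerella abscondita. This sister species is common in old calculus and lacks both genes, whereas true *T. forsythia* already had them in antiquity. Its reads land on the nearest reference available, with perfectly good depth and damage.

To find out, assemble and bin each sample de novo. Accept bins with completeness of 50% or more and contamination below 10%. Add ancient, modern and cultured genomes spanning *Tannerella*, then run dRep at 95% average nucleotide identity. Check that trees from universal and species-derived markers recover the same groups.

Now remap against representatives of all the groups at once, flag mixed samples, and make one SNP alignment per species. Samples that would not assemble get only tentative labels. Don't sort samples by the missing genes, since forsylisin assembles unreliably and AT-rich genes can vanish from ancient DNA.

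Finally, compare gene frequencies by age within *T. forsythia* alone. If the rise disappears, you have no acquisition to date.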